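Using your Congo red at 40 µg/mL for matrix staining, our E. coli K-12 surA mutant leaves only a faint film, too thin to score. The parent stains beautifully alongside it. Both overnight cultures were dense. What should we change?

Lower the Congo red concentration, or stain after growth, because the dye is probably inhibiting your mutant. Loss of SurA leaves the outer membrane leaky, so a concentration that suits the parent can be too much. A dense overnight culture without dye doesn't tell you how the cells will cope on the staining plate, and a film that thin shouldn't be scored as matrix negative.

To check, prepare the same medium with 0, 5, 10, 20 and 40 µg/mL Congo red. Match both cultures by optical density, spot 5 µL of tenfold dilutions, and incubate as usual. Include an ordinary LB plate, and leave out any Coomassie blue for now, since it could add to the stress.

- If the mutant grows well without dye but thins as the concentration rises, use the highest level that leaves its growth unaffected, for both strains.
- If it is also thin without dye but grows on LB, suspect the medium. Curli media contain little salt, which envelope mutants can tolerate poorly. Try adding 1 to 2 mM magnesium sulfate or about 50 mM sodium chloride, checking the parent too because salt suppresses curli.
- If it plates poorly even on LB, the overnight may contain many dead cells. Restreak from the freezer and spot from an exponential culture.

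If no concentration gives both growth and contrast, grow the strains without dye, typically for 48 to 72 hours at 26 to 28 °C for curli. Then scrape and resuspend equal amounts of biomass in PBS containing 20 µg/mL Congo red, leave for 15 to 30 minutes, and pellet. Measure the loss of supernatant absorbance near 490 nm against a cell-free dye control.

A mutant that grows well may still be pale, since envelope stress can reduce curli production. Leaky cells may also take up dye nonspecifically, so confirm any curli conclusion with a CsgA immunoblot or a surA csgA control.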